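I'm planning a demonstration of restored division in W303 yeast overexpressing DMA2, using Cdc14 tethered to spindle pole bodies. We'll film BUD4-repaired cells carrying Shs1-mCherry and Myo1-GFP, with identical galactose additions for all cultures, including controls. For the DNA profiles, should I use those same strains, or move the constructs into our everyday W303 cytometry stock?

**Best answer:** The change of sugar is a common worry, but your controls receive it too.

The less obvious issue is showing a phenotype in just one engineered background, whose own properties might decide the result. Histone mutants from yeast libraries can change phenotype when rebuilt, possibly because the host differs.

For that to spoil your demonstration, repaired BUD4 would have to prevent the rescue. It does limit hyperactive Tem1, which restores septin clearance and growth with either allele, but division by cytometry only with W303's native truncation. Your suppressor is tethered Cdc14, however, and that restores division in DMA2-overexpressing cells with full-length BUD4.

Use the same repaired strains throughout. Add galactose 30 minutes before releasing them from G1, sample into the second cycle, and look for the returning 1C peak beside the accumulating 4C peak of the unsuppressed strain.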